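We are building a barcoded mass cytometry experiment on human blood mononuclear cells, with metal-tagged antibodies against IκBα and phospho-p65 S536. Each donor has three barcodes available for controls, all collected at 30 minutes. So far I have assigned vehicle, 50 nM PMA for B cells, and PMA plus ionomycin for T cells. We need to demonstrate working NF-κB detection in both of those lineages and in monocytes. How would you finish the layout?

Use the PMA-only barcode as the positive control for both T cells and B cells. Practically the whole of each population should lose IκBα and gain phospho-p65. Ionomycin matters for full T cell activation, but protein kinase C stimulation suffices for this early signal, whether the antibodies carry metals or fluorophores.

That frees the third barcode for 100 ng/mL ultrapure LPS. Your present layout lacks a dependable monocyte control, since monocytes respond poorly to PMA at this time point and strongly to LPS.

Stimulate at 37°C, fix at 30 minutes, and only then barcode and pool. Check that your lineage clones tolerate the fixation and methanol steps they will encounter. After debarcoding, overlay each lineage on the same donor's vehicle sample. A large group of T cells left behind by PMA calls for checking the stock, temperature and fixation.

The expectation comes from limited fluorescence work, so measure shift sizes with your own conjugates first. Keep ionomycin for a later run if its added effect interests you.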